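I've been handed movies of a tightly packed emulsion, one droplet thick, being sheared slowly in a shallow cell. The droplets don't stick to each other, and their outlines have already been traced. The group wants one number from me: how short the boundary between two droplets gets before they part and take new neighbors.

I'll plot flat contact length against time for many events and take the onset of rapid collapse as the threshold, noting junction width and center separation there. It's tempting to answer nearly zero, since slow shear should let the junctions creep together. But a contact can give way suddenly while still about one junction width long, even between non-adhesive droplets. That is my starting estimate. It has support from only one emulsion system, so I'll vary frame rate and shear rate, and check that my threshold agrees with when the layer yields.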